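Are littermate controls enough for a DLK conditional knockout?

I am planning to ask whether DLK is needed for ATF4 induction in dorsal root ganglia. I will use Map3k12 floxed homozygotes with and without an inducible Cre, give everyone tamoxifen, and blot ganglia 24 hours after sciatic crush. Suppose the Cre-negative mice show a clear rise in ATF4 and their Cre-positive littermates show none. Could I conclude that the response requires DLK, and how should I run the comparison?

Yes. With that outcome, the ordinary littermate comparison answers your question.

Floxed controls mislead when the allele has already removed the response before Cre is present. The example to remember is the Atf4 floxed allele MGI:4360510. In one colony at any rate, its Cre-negative homozygotes have no detectable ATF4 induction in ganglia after crush. Comparing them with Cre-positive mice sets one deficient group against another, so the gene can seem not to matter.

In the case you describe, the controls induce ATF4 clearly. They retain the very response you are testing, and it disappears with deletion. That is also consistent with what is known, since some floxed Map3k12 alleles do give clear Cre-dependent effects. Run it in the usual way:

1. Use littermates balanced for sex, with the same tamoxifen schedule and the same interval before surgery.

2. Crush one sciatic nerve per mouse and keep the other side as the uninjured reference. Code the animals so that the surgeon does not know their genotype.

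3. At 24 hours, collect the lumbar ganglia from each side separately.

4. Blot equal amounts of protein for ATF4 and a loading control, with both genotypes on each membrane.

5. Confirm that DLK is lost in the Cre-positive ganglia.

6. Verify the crush in every animal. A rise in p-c-Jun works for the controls, but that response itself depends on DLK, so check the lesion directly in the knockouts.

7. Calculate the injured minus uninjured ATF4 signal for each mouse, and compare that difference between genotypes, counting each mouse as one replicate.

The result would not show that your floxed mice express exactly wild-type amounts of DLK, but your conclusion does not need that claim. Keep the Cre-negative littermates as controls and, if the blots come out as you suppose, report that ATF4 induction after crush requires DLK.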